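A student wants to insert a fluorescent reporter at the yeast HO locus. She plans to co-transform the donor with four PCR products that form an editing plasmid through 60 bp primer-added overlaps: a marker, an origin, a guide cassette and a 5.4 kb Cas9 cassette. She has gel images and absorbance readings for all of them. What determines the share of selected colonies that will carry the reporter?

Colonies arise whenever a cell circularizes the marker and origin, with or without Cas9. Let A colonies hold complete plasmids and B hold incomplete ones. If complete plasmids edit with probability e, and the others rarely do, then

edited colonies / total colonies ≈ eA / (A + B).

A depends on molecules that retain both overlaps, which long PCR products can lack. Losing one changes this cassette's length by 60/5400, about 1%. A can therefore fall sharply while gel and absorbance look normal.

She needs a signal that depends on the terminal bases. Primers of about 20 nucleotides matching the extreme ends provide one, whereas the original tailed primers would restore missing sequence. She should re-amplify each purified, diluted fragment with the short pairs, beside a no-template reaction and, ideally, a correct plasmid.

If the plasmid amplifies and a fragment does not, she should remake that fragment with another polymerase and retest. Lower fidelity may reduce e slightly, but restoring A can matter much more. The evidence for truncation is indirect, and passing proves only that some molecules are whole, so she should confirm the gain by scoring edited fractions.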